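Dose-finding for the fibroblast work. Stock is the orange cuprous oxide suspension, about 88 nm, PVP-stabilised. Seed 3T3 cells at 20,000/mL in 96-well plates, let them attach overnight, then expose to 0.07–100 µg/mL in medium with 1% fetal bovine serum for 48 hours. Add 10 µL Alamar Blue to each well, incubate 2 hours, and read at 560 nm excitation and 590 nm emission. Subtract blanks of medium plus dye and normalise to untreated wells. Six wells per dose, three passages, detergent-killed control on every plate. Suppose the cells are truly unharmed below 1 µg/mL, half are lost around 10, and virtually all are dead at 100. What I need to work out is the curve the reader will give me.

Expect a falling sigmoid against log dose that closely follows the true one: about 100% of untreated from 0.07 to 1 µg/mL, about 50% near 10 µg/mL, and close to the detergent-killed level at 100 µg/mL.

Living cells reduce resazurin to fluorescent resorufin. About 2,000 cells seeded per 100 µL well, growing slowly in 1% serum, should not exhaust the dye in 2 hours, so the signal should be roughly proportional to the viable cells remaining.

The blanks contain no particles, and an orange suspension can absorb and scatter light, so could that bend the curve? Below 1 µg/mL there is too little material to matter. At 10 µg/mL, over a path of about 3 mm, the loss is probably only of the order of a few to ten percent, and less as the particles dissolve over 48 hours. That is too little to move the midpoint meaningfully for dose-finding. Attenuation is greatest at 100 µg/mL, where there is almost no cell signal left to lose. Any exposed copper(I) will also have largely oxidised before the dye goes in, so it should not generate a false viability signal.

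Average the six wells per dose, fit a four-parameter logistic curve for each passage, and report the mean and spread of the three midpoints. The IC50 should come out around 10 µg/mL. Use less than 1 µg/mL for non-toxic exposures and roughly 3–30 µg/mL to span the transition.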